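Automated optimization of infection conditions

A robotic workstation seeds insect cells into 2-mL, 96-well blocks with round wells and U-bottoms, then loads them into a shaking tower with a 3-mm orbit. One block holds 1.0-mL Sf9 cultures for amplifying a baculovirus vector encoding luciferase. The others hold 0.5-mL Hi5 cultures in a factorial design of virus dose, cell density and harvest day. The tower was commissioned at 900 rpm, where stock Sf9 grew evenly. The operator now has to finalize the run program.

Program about 1,200 rpm for every block, including the Sf9 amplification. Commissioning established only that 900 rpm suits uninfected Sf9. Hi5 cells are larger, and Sf9 enlarge once infected. Because settling velocity is proportional to diameter squared, a cell that widens by a quarter sinks about 1.6 times faster. Both stages can therefore accumulate sediment, and the resulting variation will obscure the factors under study.

Qualify the tower with Hi5 and visibly swollen, infected Sf9 at their working volumes:

1. Run 1,000, 1,200 and 1,400 rpm under breathable seals, at 27 °C and about 70% humidity, for no more than about four days.
2. Inspect the well bottoms the moment shaking stops, without letting blocks wait in the robot's queue.
3. Count cells in the upper liquid, resuspend, and count again. An increase indicates settling.
4. Accept a speed that gives no sediment, good viability and dry seals, then compare titer and yield with flasks.

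This qualification matters because the recommended speed rests on one laboratory's experience, with no established upper limit.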